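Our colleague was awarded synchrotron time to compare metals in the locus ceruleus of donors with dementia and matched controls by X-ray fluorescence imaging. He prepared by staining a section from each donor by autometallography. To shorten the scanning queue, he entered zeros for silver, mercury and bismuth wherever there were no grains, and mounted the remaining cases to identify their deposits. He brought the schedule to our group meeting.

We advised him to delete the zeros and scan both members of every pair. Like laser ablation ICP-MS, X-ray fluorescence detects an element in any compound. The stain, however sensitive, requires reactive inorganic deposits, so his schedule could mistake a difference in chemical form for a difference in metal content.

With ablation, a reasonable expectation for this nucleus is metal in at least half of unstained cases, predominantly silver. Support for that figure is narrow, and beamline detection limits differ. He should confirm that the setup can measure all three elements, then determine the positive fraction among his own unstained donors.

If time is short, he should select whole pairs at random. Each scan should use a section adjacent to the stained one and be read independently, with all four combinations of outcomes reported. An empty scan does not overrule grains, which can grow on deposits too small to image.

Nor will a silver peak settle what seeded the grains. That calls for restaining after potassium cyanide pretreatment, with the required safety measures. Grains that no longer develop were probably due to silver, and resistant ones implicate mercury or bismuth.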